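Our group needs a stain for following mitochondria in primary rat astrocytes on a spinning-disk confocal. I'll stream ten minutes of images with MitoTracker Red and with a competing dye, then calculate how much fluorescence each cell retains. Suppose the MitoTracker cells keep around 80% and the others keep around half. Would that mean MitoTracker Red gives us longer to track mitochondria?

It would mean those cells keep more of their fluorescence, but tracking depends on where it sits. In U-2 OS cells under continuous structured illumination, 0.5 μM MitoTracker Red appears in the endoplasmic reticulum (ER), and per-cell readings can suggest an advantage that vanishes within mitochondria. For astrocytes on a spinning disk, that is a risk to check.

Take one movie at your normal settings and try thresholding each frame, verifying that the masks capture weak mitochondria without bright ER. Plot unscaled mean intensity for the cell, the mitochondria and everything outside them. Compare an unexposed area of the dish with your first image. An outside rise limited to the exposed area is driven by light.

Locate any stray signal using line profiles against an ER marker, and separately note when mitochondrial width at half maximum reaches 125% of baseline.

Do this for both dyes. Keep your ranking if the curves match and outside signal remains low. If they split, choose by frames to 20% loss and final retention within mitochondria.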